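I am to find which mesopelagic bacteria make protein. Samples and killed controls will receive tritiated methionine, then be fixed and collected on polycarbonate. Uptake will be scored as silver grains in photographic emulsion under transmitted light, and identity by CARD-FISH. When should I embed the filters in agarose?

Passive uptake by dead cells would be the usual concern, but the killed controls cover that. What catches my eye is a weak signal read beside a gel. Supports can hold dissolved reporters by many weak contacts and so acquire a signal of their own. In click-based activity assays, embedding first about doubles background, possibly by retaining fluorescent azide, and faint cells disappear.

That requires a free activity dye to meet the gel, and I have none. My tracer is already in the fixed cells, and silver grains report it.

I will therefore follow the customary order. I will embed in 0.1% low-melting agarose first, so that cells stay put during permeabilisation, then hybridise, expose the emulsion and score grains against the killed controls.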